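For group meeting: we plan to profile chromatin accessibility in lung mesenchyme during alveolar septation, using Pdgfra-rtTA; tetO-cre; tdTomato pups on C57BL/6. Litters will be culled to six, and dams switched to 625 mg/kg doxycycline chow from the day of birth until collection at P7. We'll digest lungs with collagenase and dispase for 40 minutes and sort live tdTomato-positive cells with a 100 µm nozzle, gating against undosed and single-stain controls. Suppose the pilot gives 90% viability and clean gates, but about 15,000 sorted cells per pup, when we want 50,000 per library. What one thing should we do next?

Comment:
Pooling four pups would give us 60,000 cells, which fits within a litter of six. But a P7 lung contains millions of cells, and Pdgfra-expressing fibroblasts are a substantial population, so 15,000 looks like a small share. Before pooling, we need to know whether that share represents the rest, because the libraries will describe only the cells we collect.

Sorting damage seems an unlikely explanation. A 100 µm nozzle is gentle enough for these cells, and 90% viability argues against widespread killing. Gating is also a poor suspect, since recombined cells make abundant tdTomato and separate cleanly from our controls. Those clean gates, though, say nothing about target cells that never recombined.

Digestion is harder to dismiss, as septal myofibroblasts sit in matrix and could be left on the strainer without lowering measured viability. Still, forty minutes in collagenase and dispase is reasonable for soft neonatal lung, and extending it blindly could disturb the chromatin we want to profile.

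Induction worries us more. The chow is a standard dose for the dam, but the pups receive only what passes into milk, and she may eat poorly around delivery or after a diet change. Each cell must then make enough Cre to recombine. With marginal doxycycline, cells with the strongest Pdgfra-driven rtTA would get there first, plausibly favouring myofibroblasts over the dimmer matrix fibroblasts. They would all end up bright red, and pooling would preserve that bias while making the yield look fine.

Our next step is to section an undigested P7 lung from a dosed littermate, stain for PDGFRα, and count what fraction of positive cells carry tdTomato in septal tips and walls. Sparse labelling would send us to direct dosing of the pups, whereas broad labelling would place the loss in cell recovery. We think incomplete induction is somewhat more likely than not, which is enough to justify a few days of histology before we spend litters on pooled libraries.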